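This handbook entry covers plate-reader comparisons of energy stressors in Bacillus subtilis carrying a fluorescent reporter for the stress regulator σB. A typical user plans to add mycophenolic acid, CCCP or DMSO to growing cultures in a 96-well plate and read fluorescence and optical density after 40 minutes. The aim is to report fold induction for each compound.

1. Begin with a kinetic run, reading every 10 minutes for at least 10 hours after dosing. In YtvA-deleted cells in a microfluidic mother machine, 60 µg/ml mycophenolic acid reaches half-maximum in about three hours and persists, whereas 40 µM CCCP acts about tenfold faster and fades. Wells need their own timing, since a comparable delay would make a 40-minute reading far too low.
2. Compare fluorescence per optical density with DMSO wells, because growth also changes the signal.
3. Extend any run that is still climbing, then set each compound's reading at its observed peak or plateau.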